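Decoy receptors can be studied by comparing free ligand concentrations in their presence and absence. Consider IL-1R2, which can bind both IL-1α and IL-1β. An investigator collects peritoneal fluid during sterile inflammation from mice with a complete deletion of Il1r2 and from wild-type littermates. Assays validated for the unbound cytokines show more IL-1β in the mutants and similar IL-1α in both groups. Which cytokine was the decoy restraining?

The interpretation depends on how the decoy was taken out of action. When a neutralizing antibody is used, the receptor remains in the sample and may give up one ligand while retaining another. An unchanged concentration then means little until the antibody has been shown to displace that ligand from preformed complexes.

These mutants make no IL-1R2. Neither cytokine can remain attached to it, so a displacement assay is unnecessary and the ordinary comparison applies.

For each cytokine, divide the mean free concentration in mutants by that in littermates and report a confidence interval, treating each mouse as one replicate. The increase in IL-1β supports sequestration by the decoy. It does not give the size of the bound pool, because concentrations in an animal also reflect production and removal. For IL-1α, a narrow interval around one indicates that the decoy has little net effect on the free level under these conditions. Either little is normally held, or the additional free cytokine is cleared quickly.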